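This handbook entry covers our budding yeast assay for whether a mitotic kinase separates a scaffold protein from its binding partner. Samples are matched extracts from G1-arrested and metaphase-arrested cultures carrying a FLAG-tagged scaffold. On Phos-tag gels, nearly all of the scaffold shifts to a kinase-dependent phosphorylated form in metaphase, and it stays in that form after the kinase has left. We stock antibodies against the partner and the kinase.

Use the standard FLAG pulldown. Kinase bait is needed when a change is confined to the few complexes the kinase is holding, because untouched complexes then swamp the signal. Our scaffold is almost completely modified and remains so after release, so any resulting separation should be visible in bulk.

1. Lyse cells cold with protease and phosphatase inhibitors, to preserve the state reached in culture.
2. Save inputs and confirm the mobility shift and partner level, since a poor arrest or degradation would confuse the comparison.
3. Incubate equal amounts of extract with anti-FLAG beads. This collects the released scaffold, which a kinase antibody would miss.
4. Wash all samples identically alongside an untagged control, so that background can be subtracted.
5. Blot for both subunits and compare partner/scaffold between arrests. Dividing corrects for uneven capture.
6. Repeat the metaphase arrest with the kinase inhibited, because other cell cycle events could also affect binding.

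A decrease prevented by inhibition supports kinase-driven separation. Record a consistently steady ratio as evidence against a large effect.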